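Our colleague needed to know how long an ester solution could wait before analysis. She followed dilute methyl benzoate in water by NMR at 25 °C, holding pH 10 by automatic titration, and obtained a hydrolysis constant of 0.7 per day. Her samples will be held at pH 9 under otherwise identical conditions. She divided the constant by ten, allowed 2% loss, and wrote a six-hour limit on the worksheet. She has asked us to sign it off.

The limit is sound. Scaling by hydroxide becomes misleading when esters are crowded among amino groups, as in 2-(dimethylamino)ethyl acrylate polymers, which gain little protection from mild acid and have separate fast and slow phases. Methyl benzoate is a small neutral molecule with no amine and no chain on which charge can accumulate. Between pH 9 and 10, its hydrolysis follows hydroxide concentration in the ordinary way. A constant of 0.07 per day gives −ln(0.98)/0.07, or about seven hours, so approve her six-hour limit as written.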